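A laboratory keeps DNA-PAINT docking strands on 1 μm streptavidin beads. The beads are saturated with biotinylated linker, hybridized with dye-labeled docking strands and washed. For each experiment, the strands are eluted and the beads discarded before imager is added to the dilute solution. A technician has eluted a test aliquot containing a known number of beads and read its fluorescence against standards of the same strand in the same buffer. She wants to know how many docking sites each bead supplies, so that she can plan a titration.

Most people would convert the fluorescence to a concentration and divide the number of strands by the number of beads. Here that is correct.

Such a calculation misleads when imagers must bind strands that remain on the bead. With streptavidin, saturating linker and subsequent hybridization, usable sites can number only hundreds per 1 μm bead, about a thousandth of nominal capacity, although the evidence covers just one product. A bulk reading cannot tell which attached strands are reachable. One must then count binding events over whole beads and invert a kinetic simulation.

In this laboratory, however, the strands are eluted before they meet any imager. No surface remains to restrict access, and strands that never loaded or never came off are already excluded from the reading.

Subtract the blank, confirm that the reading lies within the linear range of the standards, and obtain the molar concentration C. For an eluate of V liters from B beads, the yield per bead is C × V × 6.022 × 10²³ / B. Plan the titration from that yield, keeping the elution conditions the same.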